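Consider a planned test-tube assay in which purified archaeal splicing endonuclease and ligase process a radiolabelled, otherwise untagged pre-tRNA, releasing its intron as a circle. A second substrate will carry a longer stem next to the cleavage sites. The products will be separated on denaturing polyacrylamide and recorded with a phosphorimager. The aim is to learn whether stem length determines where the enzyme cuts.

Most people would first compare band heights and take a slower circle to mean that the cuts had moved outward. To see what that assumes, follow how the band is made.

The enzyme cuts twice, and the ligase joins the intron's ends. The mutant circle's length is therefore the wild-type length, plus bases inserted within the intron, plus exon bases gained, minus intron bases lost. Only the last two terms reflect moved cuts. So begin by predicting each circle's sequence and length with the cuts unchanged.

The gel then reports mobility, which does not identify the ends that were joined. In a Broccoli-tagged fly leucine tRNA reporter, a helix extension slows the circle on 10% TBE-urea gels while the junction stays the same. Samples yielding one junction also run as doublets. The causes are unknown, and neither effect is established for untagged circles, so these substrates need their own check.

The junction does record the cuts, because it is made from the two cut ends. Reverse transcribe the products of both substrates and amplify with divergent primers, which face each other once the ends are joined. Reverse transcriptase can travel repeatedly around a circle, so a ladder spaced by the circle's length supports circularity. Sequence the products and align each to its own precursor, looking for gained exon bases or lost intron bases.

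This assay misses molecules without a junction, such as linear intron, and a bulk read may represent only one band of a doublet. Each band therefore needs testing. Try excising and sequencing them separately first. Even matching reads don't prove two intact circles, since nicking or carry-over gives the same junction.

Until sequences arrive, report only any difference in migration, with its cause undetermined. If junctions differ, map the new boundaries. If they match, report no detected change in cutting and state any predicted length difference. If the lengths are also equal, report the shift as unexplained.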